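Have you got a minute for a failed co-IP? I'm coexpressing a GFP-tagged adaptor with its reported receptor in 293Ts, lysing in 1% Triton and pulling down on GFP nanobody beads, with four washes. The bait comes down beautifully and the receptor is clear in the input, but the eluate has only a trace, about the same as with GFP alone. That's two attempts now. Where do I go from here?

My best bet is that the complex is falling apart during lysis and washing. Adaptor interactions are often weak and exchange quickly, so four washes can remove nearly everything. Try lysing in a small volume of 0.5% NP-40 with 150 mM NaCl and 10% glycerol, binding for 30 to 60 minutes at 4 °C, and doing three quick, cold washes in 0.1% detergent. In parallel, crosslink intact cells with 1 mM fresh DSP in PBS for 30 minutes at room temperature, then quench with 20 to 50 mM Tris for 15 minutes before lysis. Reducing sample buffer cleaves the crosslink.

The next possibility is that binding needs an activated receptor, and I'd put this first if your adaptor has an SH2 or phosphotyrosine-binding domain. Serum starve, stimulate with ligand for about 5 to 10 minutes, and include 1 mM orthovanadate and 10 mM NaF in the lysis and wash buffers. For tyrosine phosphorylation, 10 minutes of 100 µM fresh pervanadate on the cells is a useful shortcut.

Third, a tag may be in the way. GFP can obstruct the adaptor's binding domain, and a C-terminal receptor tag will block a PDZ-binding motif. Compare your constructs and isoforms with the original report, and move the tag if they differ.

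I'd run one experiment with gentle lysis throughout, with and without stimulation and with and without DSP, each with its GFP control. Rescue by DSP points to an unstable complex, and rescue by stimulation points to activation. Blot for another known partner if you have one, to show that the bait is functional. If the receptor is multipass, elute at 37 to 50 °C, since boiling the beads can aggregate it.

If that's all negative, pull on the receptor instead, or try TurboID on the adaptor, which doesn't need the complex to survive lysis.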